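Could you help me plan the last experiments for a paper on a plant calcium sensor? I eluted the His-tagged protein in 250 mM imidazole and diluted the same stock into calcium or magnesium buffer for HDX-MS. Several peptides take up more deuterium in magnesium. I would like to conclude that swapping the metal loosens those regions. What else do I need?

Rule out the leftover imidazole first. Sharing a stock does not protect you, because an additive may disturb just one state. Imidazole can increase serotonin transporter exchange in potassium while sparing the sodium form, though whether your sensor behaves similarly is unknown.

Dialyze into each metal buffer and check ligand binding. Label both forms with and without imidazole, restored to your original concentrations at matched pH. Calculate magnesium minus calcium uptake for each pair. The gap between those two differences is your bias. Claim only the loosening that exceeds replicate error without imidazole.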